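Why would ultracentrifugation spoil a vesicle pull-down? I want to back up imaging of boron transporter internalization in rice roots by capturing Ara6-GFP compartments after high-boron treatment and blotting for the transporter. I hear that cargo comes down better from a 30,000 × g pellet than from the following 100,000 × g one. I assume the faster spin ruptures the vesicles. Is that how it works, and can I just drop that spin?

A blank pull-down from one pellet could have you doubting correct microscopy while the transporter sits in the fraction you skipped.

What you heard is true of tagged Phytophthora infestans RXLR effectors in Nicotiana benthamiana. They co-purify with Ara6 or clathrin mainly from the 30,000 × g pellet, even though both crude pellets contain bait and effector. Damage is only a candidate explanation. The effectors might instead occupy larger compartments that sediment sooner. The faster pellet still yields many host proteins after capture, and your transporter could be among them.

Filter one detergent-free root extract and clear it at 1,000 × g for 10 min, then 16,000 × g for 40 min. Pellet for an hour at 30,000 × g and a further hour at 100,000 × g. Immunopurify each pellet separately, and run eluates from equal root weights on one gel, probing for transporter, Ara6 and an endoplasmic reticulum marker. Then compare boron-treated and untreated roots using whichever fraction gives more transporter without the marker, or both if they tie.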